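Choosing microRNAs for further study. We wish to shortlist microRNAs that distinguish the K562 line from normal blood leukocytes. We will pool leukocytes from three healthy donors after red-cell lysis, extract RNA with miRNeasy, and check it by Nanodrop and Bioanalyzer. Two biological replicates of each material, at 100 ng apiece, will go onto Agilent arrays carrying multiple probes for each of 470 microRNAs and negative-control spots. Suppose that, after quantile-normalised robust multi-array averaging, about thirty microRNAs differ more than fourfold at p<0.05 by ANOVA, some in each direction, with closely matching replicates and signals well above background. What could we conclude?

Measurement error is the first candidate explanation. Probe affinity and labelling efficiency vary greatly between microRNAs, but each sequence is compared with itself on the same platform, so these biases largely cancel. Residual variation between sound arrays is roughly tens of percent, whereas it would need to approach fourfold, reproducibly, to create these hits. Matching replicates, multiple probes and signals well above background make that unlikely.

The small-RNA content need not cancel so neatly. Growing K562 cells are richer in ribosomal RNA than resting leukocytes, so 100 ng represents different numbers of cells and possibly different amounts of microRNA. Quantile normalisation removes any such global difference. This could alter the fold changes per cell, and a large shift could reverse some, but the selected microRNAs would still stand out against the rest of the profile, which is what a shortlist needs.

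The materials also differ in lineage, proliferation and culture history. K562 has erythroid and megakaryocytic features, while the pool is mostly neutrophils and lymphocytes. These differences could explain many hits, but they are part of the comparison requested and would matter only if the hits were attributed to leukaemia itself.

The thirty or so microRNAs are therefore a sound shortlist, most probably reflecting real differences in relative abundance between K562 and these pooled leukocytes. They can be ranked by fold change and signal and taken forward to RT-qPCR. The result does not establish copies per cell or a role in malignancy.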